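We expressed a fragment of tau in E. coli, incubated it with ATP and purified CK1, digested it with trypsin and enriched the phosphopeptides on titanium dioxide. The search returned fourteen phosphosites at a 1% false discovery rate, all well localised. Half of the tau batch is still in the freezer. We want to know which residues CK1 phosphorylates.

A site's signal is the sum S = K + B. K is what CK1 added, and B is whatever came from the host, contaminating kinases or carryover. Enrichment concentrates both, and search scores cannot separate them. Finding S above zero therefore says little about K.

To obtain B, incubate the same tau batch with ATP alone, then digest, enrich, measure and search it identically, injecting it first.

Because B is often near the detection limit, it appears intermittently. A site seen with probability p escapes n independent controls with probability (1 − p)^n. For p = 1/3, that is 67% with one control and 30% with three. So run both conditions at least in triplicate, and extract peak areas even where nothing was identified. Normalise to β-casein spiked in before digestion.

Now K is estimated by mean S minus mean B. Credit CK1 only where that rise is reproducible and exceeds replicate scatter, and report the controls beside each site.

Background can supply half a list, but laboratories' results are mixed, so measure yours.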